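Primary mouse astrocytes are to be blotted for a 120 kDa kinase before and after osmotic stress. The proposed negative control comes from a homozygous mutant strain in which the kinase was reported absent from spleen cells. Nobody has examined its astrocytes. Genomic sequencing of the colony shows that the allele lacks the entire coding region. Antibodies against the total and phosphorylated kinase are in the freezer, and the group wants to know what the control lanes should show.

**1. When is it unsafe to carry a reported absence from one cell type to another, and is this such a case?**

It is unsafe when the mutation merely weakens a splice site. A substitution a few bases into an intron leaves all the coding exons in place, so some normal splicing or in-frame skipping may still supply protein. An allele of that kind can look blank in one cell type and give a band in another, and it needs testing beside a validated deletion.

This strain has lost the entire coding region. No change in splicing can restore sequence that is missing from the DNA, so the astrocytes can serve as the negative control as planned.

**2. How should the group run the blot, and what should they predict?**

They should confirm the genotypes, grow wild-type and mutant astrocytes together, and prepare untreated and stressed dishes of each. They should then lyse the cells in denaturing buffer and load equal amounts of all four samples on each of two gels. One membrane is probed for total kinase and the other for the phosphorylated form, with a loading control on both. Separate membranes prevent the first antibody from obstructing the second.

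Total kinase should appear in both wild-type lanes if astrocytes express it, and the phosphorylated signal should rise if the stress activates it. Both mutant lanes should lack the specific band with either antibody.

**3. What would a band near 120 kDa in the mutant mean?**

It would point to cross-reactivity, spillover from a neighboring well, or a mixed or mislabeled culture. The group should recheck the culture's genotype and rerun fresh lysate with an empty lane between genotypes. A band that persists in confirmed mutant cells belongs to another protein. There is no reason to search for leaky transcripts or obtain a second null strain.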